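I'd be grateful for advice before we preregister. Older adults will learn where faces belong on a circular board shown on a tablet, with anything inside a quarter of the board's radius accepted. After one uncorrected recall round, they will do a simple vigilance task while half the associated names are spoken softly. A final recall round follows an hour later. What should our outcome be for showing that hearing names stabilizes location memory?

Register the straight-line distance between each face's two recalled positions, with distance from its true position as secondary. Forgiving practice leaves people holding their own imperfect layout, and that is probably what a name brings back. True-position scores overlook much sideways wandering, even with baseline as a covariate.

Plan to omit first-round guesses and verify, ignoring condition, that earlier placements predict final ones better than true positions do for most participants. If not, fall back on accuracy. Then compare cued and uncued faces within participants. Publish both outcomes, since better sensitivity is not yet assured.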